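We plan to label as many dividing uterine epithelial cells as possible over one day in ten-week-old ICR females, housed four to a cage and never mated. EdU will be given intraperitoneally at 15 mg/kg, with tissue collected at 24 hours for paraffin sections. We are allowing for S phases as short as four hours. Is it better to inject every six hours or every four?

A full day of closely spaced injections raises the question of whether the animals you need will be there at the end. In pregnant ICR mice, this dose every four hours during E11.5–E12.5 costs nearly the whole litter through stillbirth or abandonment. The cause is unknown, but it forces anyone who needs adult offspring to use six-hour spacing.

That constraint requires a litter that must be delivered and nursed. Your females are unmated, and the tissue you want is their own, so you can choose the interval on coverage. Injected EdU is available only briefly, and a four-hour S phase could fall entirely between pulses six hours apart. Use the four-hour schedule, injecting at 0, 4, 8, 12, 16 and 20 hours, and collect at 24 hours as planned.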